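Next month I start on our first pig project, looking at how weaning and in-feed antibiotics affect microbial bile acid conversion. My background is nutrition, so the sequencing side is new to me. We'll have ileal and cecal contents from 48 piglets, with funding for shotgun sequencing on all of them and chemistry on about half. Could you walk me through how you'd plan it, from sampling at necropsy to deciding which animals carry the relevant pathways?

I'd sequence both sites, put most of the chemistry into cecal contents, and treat the genes as potential that the chemistry confirms. Settle the design first. Feed is usually assigned by pen, making pen your experimental unit, so spread each treatment over several pens and balance litter and sex. Separating weaning from age requires suckling controls of the same age.

At necropsy, standardize time since feeding and alternate treatment groups. Tie off the distal ileum and cecum promptly, mix each site's contents, and freeze several 200 mg aliquots on dry ice for storage at minus 80 °C. Keep extra for dry matter, and collect gallbladder bile. Bank everything from all 48.

Use one bead-beating extraction kit, with randomized batches, blanks and a mock community. Aim for about 20 million 150-base read pairs per sample. Ileal contents can be rich in pig DNA, so pilot a few, and if most reads are host, spend that money on deeper cecal sequencing.

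Choose the 24 chemistry animals in advance, balanced across treatments and pens. Ask for an LC-MS panel that includes hyocholic and hyodeoxycholic acids, chenodeoxycholic, lithocholic, cholic and deoxycholic acids, and their glycine and taurine conjugates. Standard human panels can miss those first two, which are major bile acids in pigs.

Have a bioinformatician remove pig reads and search the rest with DIAMOND for bsh (deconjugation), hydroxysteroid dehydrogenases (oxidation and epimerization) and the bai operon (7-dehydroxylation). Assemble the cecal data and add pig-derived sequences to the reference, because human references can miss pig variants. Include related proteins as decoys, and normalize to single-copy genes.

Expect bsh nearly everywhere, so compare its abundance. For bai, which should be mainly cecal, I'd call a carrier when baiE and several other operon genes each have multiple reads. Insist on baiE, because hits to genes such as baiCD and baiH may come from related enzymes in nonproducers. That marker choice comes from human stool and may not hold in pigs. Label weak signals indeterminate and zeros as not detected, then check the calls against product-to-precursor ratios, such as lithocholic to chenodeoxycholic acid.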